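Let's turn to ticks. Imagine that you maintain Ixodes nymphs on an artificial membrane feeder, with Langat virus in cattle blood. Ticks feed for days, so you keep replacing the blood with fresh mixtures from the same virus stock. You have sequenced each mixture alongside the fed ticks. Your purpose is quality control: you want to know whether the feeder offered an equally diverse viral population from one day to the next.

You might compare one diversity score per day, but that score cannot distinguish variation from damage. Some blood batches may oxidize guanine, creating rare G>U calls even without acoustic shearing. Variant counts can rise severalfold while raw-count Shannon entropy barely moves, so steady entropy shouldn't reassure you.

Instead, match depths, keep rare calls, and split them into all twelve substitutions in genome orientation. Don't merge G>U with C>A. Count each type, and get its rate by dividing Y bases at consensus X sites by total depth there. Now compare every mixture with the others and with the ticks, and plot the calls by position. Scattered G>U enriched only in blood points to damage.

If you find it, let a clean mixture or the stock represent the input. To compare days, exclude G>U in the affected frequency range from all samples, flag it as uncertain, and calculate diversity both ways. Do the days agree better now?

This idea rests on a little mosquito data, with oxidation only inferred. If your spectra match, leave them alone.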